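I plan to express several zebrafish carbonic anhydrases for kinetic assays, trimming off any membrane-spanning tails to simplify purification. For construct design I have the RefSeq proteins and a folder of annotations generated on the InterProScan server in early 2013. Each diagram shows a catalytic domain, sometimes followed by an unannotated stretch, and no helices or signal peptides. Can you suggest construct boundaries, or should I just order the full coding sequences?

Hold the order until you have run TMHMM and SignalP directly on every protein. Those unannotated stretches could contain the tails you want to remove.

When your diagrams were made, the server could drop transmembrane predictions without warning for sequences it recognized from UniProt, and RefSeq proteins often match those exactly. Licensing was the reported reason. The missing signal peptides deserve equal suspicion, although the catalytic domains remain usable.

First confirm against transcripts and homologs that both termini are present, then obtain the new predictions. Where a C-terminal helix follows the catalytic domain, end the construct before the helix and keep the domain intact. Check any N-terminal helix against SignalP, since it may be a cleaved leader.

This behavior is known from limited practical experience, and other versions may differ. If you would rather stay with InterProScan, test it using a known UniProt membrane protein, submitted both unchanged and with one conservative substitution outside its ends, hydrophobic segments and catalytic motifs. Helices appearing only in the edited copy mean that your own proteins need a forced fresh calculation too.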